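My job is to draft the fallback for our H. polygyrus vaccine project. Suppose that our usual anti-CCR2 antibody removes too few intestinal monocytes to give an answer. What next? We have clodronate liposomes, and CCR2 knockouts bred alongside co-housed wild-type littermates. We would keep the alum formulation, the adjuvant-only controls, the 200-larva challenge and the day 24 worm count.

The usual objection to knockouts is mismatched background and flora, but co-housed littermates largely answer that.

What concerns me is making a deficiency more complete while leaving an injurious challenge unchanged. The cells that used to remain may have been keeping the animals alive, so a better tool can cost me the readout.

Our mice must survive larvae breaking out of the intestinal wall on days 7–9. Unvaccinated CCR2 knockouts can die with gut bleeding at that stage, possibly from defective repair, while vaccinated ones recover and clear their worms. That would wreck the four-group analysis. Clodronate is no escape: on limited evidence, it can kill around two-thirds even of vaccinated mice.

I will propose the knockouts, starting with a few unvaccinated animals under agreed humane endpoints and close checks on days 6–10. If they fare badly, that arm and its comparators will be sampled on days 5–6 for establishment and monocyte recruitment. The day 24 question will be whether vaccinated knockouts carry more worms than vaccinated littermates, with wild-type controls verifying infection and survival reported throughout.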